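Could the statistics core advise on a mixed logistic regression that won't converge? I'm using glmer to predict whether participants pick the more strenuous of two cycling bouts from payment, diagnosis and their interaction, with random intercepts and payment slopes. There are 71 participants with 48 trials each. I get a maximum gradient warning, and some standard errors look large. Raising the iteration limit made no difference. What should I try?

Unscaled payment is my first suspect, followed by separation or an unsupported random slope.

1. Centre and standardise payment, then refit with glmerControl(optimizer = "bobyqa").
2. If the warning persists, run allFit(). Nearly identical estimates and log-likelihoods across optimisers suggest a false alarm.
3. Tabulate choices by diagnosis and payment, and by participant. All-or-none responding with huge coefficients suggests separation. Keep those participants and use brms with normal(0, 2.5) priors on the fixed effects. Check whether always-strenuous choosers cluster in one group, as they only sometimes do. If so, also report a fit without them, since random effects may absorb them poorly.
4. Inspect VarCorr(). If the correlation is near 1 or -1, use (1 + payment_z || id). Keep the slope unless its variance is essentially zero, since dropping it inflates false positives for the interaction.

The brms model is also the fallback if the optimisers disagree.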